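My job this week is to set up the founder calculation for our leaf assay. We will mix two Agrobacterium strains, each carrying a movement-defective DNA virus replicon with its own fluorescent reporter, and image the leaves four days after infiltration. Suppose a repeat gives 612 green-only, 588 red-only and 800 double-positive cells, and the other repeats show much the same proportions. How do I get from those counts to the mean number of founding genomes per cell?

The usual conversion assumes that each founder is equally likely to be green or red. It goes wrong when one reporter supplies most of the founders, as can happen with two replicons on one plasmid. Double-positive cells then become rarer, and the estimate comes out too low. That would show up as a lopsided pair of single-colour counts. Mine would be 612 and 588, which are nearly equal, so the 50:50 formula is adequate.

First, I will confirm that the two strains reach the same cells. I will mix two non-replicating reporters at OD 0.033 each, plus p19, and then pair each replicon with the opposite non-replicating reporter at OD 0.05 each.

Second, I will set thresholds on single-colour controls and score at least ten 2.4 mm² fields per group in each of three repeats.

Third, I will divide the double-positive count by the number of fluorescent cells, leaving dark cells out. Here that gives f = 800/(612 + 588 + 800) = 0.40.

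Fourth, I will convert the fraction with λ = 4 artanh(f), which is the same as 2 ln[(1 + f)/(1 − f)]. That gives about 1.7. The calculation assumes independent, Poisson-distributed founders and no spread between cells, so it is a model estimate whose accuracy against a known founder number is not established.

Fifth, I will do the same for each repeat and get an interval by resampling whole leaves or plants, since cells in one leaf are not independent repeats.

If a conclusion comes to hang on the value, I will compare linked and separate constructs, each at OD 0.05 and 0.5. A stable λ would argue against the inoculum being limiting.

For these counts, I will use the ordinary formula and report about 1.7 founders per cell, with its interval.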